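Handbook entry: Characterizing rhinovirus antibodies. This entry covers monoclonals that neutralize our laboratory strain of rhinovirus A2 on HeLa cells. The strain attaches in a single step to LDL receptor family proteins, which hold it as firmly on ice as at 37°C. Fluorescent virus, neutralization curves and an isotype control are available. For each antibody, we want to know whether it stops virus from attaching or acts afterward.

Use the standard binding assay on ice. Cold counts can mislead when a virus first tethers loosely, as cytomegalovirus does on heparan sulfate, and gains a firmer hold on warming. Our strain makes its one firm contact in the cold, so an additional warm binding arm is unnecessary.

1. Preincubate virus at 37°C with buffer, isotype control or a neutralizing dose of antibody, so that the antibody has time to bind.
2. Test part of each mixture for infectivity, to confirm that this very material is neutralized.
3. Chill the remainder and add it to cold cells for 60–90 minutes on ice, which prevents uptake.
4. Include wells with a soluble receptor competitor, to show that the assay detects lost binding.
5. Wash cold to remove free virus, then fix and count particles per cell.
6. Divide antibody counts by isotype counts, to correct for nonspecific protein effects.

Report a clear reduction as inhibition of attachment. If binding is unchanged while infection falls, report that the antibody acts after attachment.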